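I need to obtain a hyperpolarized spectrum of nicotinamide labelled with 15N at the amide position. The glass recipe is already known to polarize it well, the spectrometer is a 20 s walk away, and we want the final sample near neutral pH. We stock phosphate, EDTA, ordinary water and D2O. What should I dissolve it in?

Weak starting polarization is the obvious concern, but the established recipe settles that.

Carrying a neutral solution through low field gives me more pause, because some labels relax far faster there than in a magnet. Nicotinamide's ring nitrogen can be wiped out, perhaps by protons exchanging at its lone pair. D2O doesn't help that site, which can need ordinary water at pH 12–13. Reports conflict, so I'd verify that if I ever used it.

But that loss concerns polarization stored on the ring, and mine is on the amide. This nitrogen survives neutral transfer in D2O, where deuterons replace its attached protons. The conventional choice is right. I'll dissolve in neutral D2O buffer, walk it over promptly, and confirm the amide peak in the first acquisition as usual.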